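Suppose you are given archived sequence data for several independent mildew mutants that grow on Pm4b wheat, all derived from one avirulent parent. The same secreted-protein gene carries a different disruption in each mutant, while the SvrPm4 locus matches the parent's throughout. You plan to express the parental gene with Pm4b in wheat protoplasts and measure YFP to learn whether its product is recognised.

Question 1. When would pairing a candidate with the receptor miss the cause of virulence?

It would do so when the candidate is a suppressor. Suspect that if natural virulence maps away from a trigger that is intact and expressed in both virulent and avirulent strains. You would then add the trigger and compare both candidate alleles for reduced death.

Question 2. Does that concern apply to these mutants?

It does not. They retain the avirulent parent's version of the suppressor locus, SvrPm4, and virulence accompanies independent disruptions of one other gene. That is the pattern expected from losing a recognised effector, so the parental product should cause death with the receptor.

Question 3. What should you run, and how should you read it?

Run the planned pairs, with reporter-only, candidate-only and receptor-only controls. Because transient Pm4b-V2 is partly autoactive, use 0.5 pmol of plasmid for each of the two isoforms and 3 pmol each for candidate and reporter. If the pair lowers YFP clearly below all the controls, conclude that Pm4b recognises the protein.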